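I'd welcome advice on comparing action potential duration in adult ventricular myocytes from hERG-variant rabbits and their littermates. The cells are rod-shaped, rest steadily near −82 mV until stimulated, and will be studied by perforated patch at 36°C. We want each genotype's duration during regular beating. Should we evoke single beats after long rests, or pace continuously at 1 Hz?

Most people would worry about washing out the cytoplasm, but your perforated patch largely prevents that.

A subtler question is whether the stimulus replaces something that the cell would otherwise do, since a measurement that overrides a living process can misreport it. In spontaneously beating stem-cell clusters, pacing can obscure a genotype difference, probably by interrupting the slow depolarisation that leads into each beat. That is why their unpaced beats need full analysis.

This requires a diastolic drift to interrupt. Your cells sit at a steady voltage, and in the heart they also wait for an outside impulse. Continuous pacing is therefore right, whereas isolated beats would give you a post-rest duration. Use 3 ms pulses at 1.2–1.3 times threshold, allow about a minute at 1 Hz for stabilisation, and average at least ten consecutive beats per cell.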